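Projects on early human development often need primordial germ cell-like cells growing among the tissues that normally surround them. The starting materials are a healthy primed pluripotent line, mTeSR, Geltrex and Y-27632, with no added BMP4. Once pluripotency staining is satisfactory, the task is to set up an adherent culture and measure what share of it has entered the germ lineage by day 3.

1. Treat the dish with 1% Geltrex for at least one hour at 37°C. This suffices for attachment without a gel bed.
2. Seed 30,000 cells/cm² in mTeSR plus 10 µM Y-27632, which protects single cells.
3. **Two hours after seeding, gently change to cold-mixed mTeSR with 4% Geltrex and 10 µM Y-27632.** Early matrix allows germ cell-like cells to develop alongside amnion-like cells. Postponing it until the next day's feed is convenient, but gives epiblast-like or amniotic cysts alone, and changing density or gel bed thickness will not compensate.
4. Remove Y-27632 at 24 hours after seeding, when its protection is no longer needed. Include 4% Geltrex in this and each daily change to keep the cells covered.
5. Count TFAP2C/SOX17/NANOG-positive cells over total cells on day 3, since irregular shape only suggests success. A few percent is normal.
6. Whenever the line or matrix lot changes, set overlays at 2, 12 and 24 hours and select by those counts. Two hours works but has not been finely optimised.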